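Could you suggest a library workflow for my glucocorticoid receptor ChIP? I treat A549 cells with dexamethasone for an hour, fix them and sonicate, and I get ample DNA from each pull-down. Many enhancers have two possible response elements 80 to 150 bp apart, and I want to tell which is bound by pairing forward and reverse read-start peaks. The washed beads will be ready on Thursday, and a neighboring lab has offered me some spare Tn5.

Decline the Tn5 for this experiment and ligate adapters onto the sonicated ends. Those ends bracket the crosslinked receptor, with forward starts on the left and reverse starts on the right. Tagmenting on beads can mix that pattern and enrich longer inserts, making neighboring elements harder to distinguish.

1. Check that your shearing is consistently short.
2. On Thursday, elute, reverse crosslinks and purify. Follow with end repair, A-tailing, T4 adapter ligation and index PCR.
3. Clear adapter dimers, preserve short inserts and sequence both ends.
4. View each strand around strong, solitary elements at 200 bp and 2 kb scales. Subtract background and divide forward-left plus reverse-right ends by all ends. A value near 1 is clean, while 0.5 is fully mixed. This check matters because the evidence covers few factors.
5. Place each site at (forward mode + reverse mode)/2.
6. Use summit-to-element distances and replicate agreement to set a tolerance, and leave closer pairs unresolved.

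Even good ligation libraries may not separate your tightest pairs. For near-base resolution, you would need a method such as ChIP-exo.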